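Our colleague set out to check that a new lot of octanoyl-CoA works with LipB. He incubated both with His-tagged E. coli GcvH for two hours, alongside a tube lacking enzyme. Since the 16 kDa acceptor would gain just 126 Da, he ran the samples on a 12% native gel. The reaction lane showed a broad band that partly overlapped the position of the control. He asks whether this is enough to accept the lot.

The gel does not settle it, and the most useful change is to repeat the readout on ordinary 12% SDS-PAGE. He passed over that option because the mass gain is tiny. However, GcvH belongs to the small acidic proteins that take up SDS poorly, so its weight says little about where it runs. Its octanoylated form appears as a distinct band beneath the apo form, and the gap is clearer than on the native gel he chose.

He should stop early and two-hour aliquots directly in SDS loading buffer, at 1× final, and include a reaction with a trusted donor lot. Apo protein mixed with that reaction's endpoint will let him adjust load and running time until two bands resolve. The apo and no-enzyme lanes should define the starting position, as the ladder is unreliable here.

A lower band that grows while the upper one fades indicates a working donor, and intact mass can confirm the product. To report conversion, he should calculate lower / (upper + lower) within each lane and calibrate against known mixtures.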